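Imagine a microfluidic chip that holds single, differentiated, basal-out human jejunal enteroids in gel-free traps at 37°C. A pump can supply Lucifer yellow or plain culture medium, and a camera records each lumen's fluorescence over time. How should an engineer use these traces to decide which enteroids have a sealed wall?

Ignoring bleaching, rate of change in luminal dye = entry rate − escape rate.

Equating brightness with leakage assumes that entry is zero in intact enteroids, yet this type accumulates dye while intact. Washing loaded enteroids in dye-free, calcium-containing medium removes the supply, leaving the trace to reflect escape. Opening junctions in parallel traps with 2 mM EDTA for 30 minutes then shows what gross leakage looks like.

Accumulation differs between laboratories, so run this comparison on the chip. If loaded lumens hold their signal untreated and lose it with EDTA, classify the traces by retention.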